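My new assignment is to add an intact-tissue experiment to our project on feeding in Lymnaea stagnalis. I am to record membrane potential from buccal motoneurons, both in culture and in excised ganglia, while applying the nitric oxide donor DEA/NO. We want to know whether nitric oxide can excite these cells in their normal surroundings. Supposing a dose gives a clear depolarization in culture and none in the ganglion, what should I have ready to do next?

The detail that matters is that Lymnaea buccal ganglia contain neurons that make nitric oxide. I would be adding a messenger to tissue with a supply of its own, so a flat recording would not justify jumping to synaptic inhibition.

In another snail, Helisoma, NO synthase activity in excised buccal ganglia prevents B19 from depolarizing to 100 µM NOC7. With the enzyme inhibited, about 3 mV returns. I have a different species and donor, so I cannot assume the same outcome, but suppressing production is the first thing to try.

I will start with one donor concentration, freshly prepared, and the same bath medium for both preparations. Under whole-cell current clamp I will read the cultured cells at about 30 seconds and 3 minutes, in case there are early and lasting phases.

If the tissue response is missing, I will borrow the Helisoma treatment of 1 mM L-NAME plus 100 µM 7-nitroindazole for 1 to 2 hours. Then I will retest at exactly my original concentration, since the donor bypasses the synthase. Ganglia kept in vehicle for an equal time will tell me whether any recovery really needs the inhibitors. My yardstick will be my own cultured cells' response.

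I must log resting potentials before each application. Should only the inhibited cells respond, from a baseline lower by about the response amplitude, I can provisionally suppose that native NO had used up the available depolarization. Recovery alone would fit an NO-driven inhibitory circuit just as well.

I will avoid using cadmium or low calcium to sort this out, as they also affect the recorded cell's calcium entry. If nothing returns, I will verify that the enzyme was blocked and the donor reached the cell, and then examine synaptic input and the effects of culturing. What I need ready on day one is the inhibitor mixture and its vehicle.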